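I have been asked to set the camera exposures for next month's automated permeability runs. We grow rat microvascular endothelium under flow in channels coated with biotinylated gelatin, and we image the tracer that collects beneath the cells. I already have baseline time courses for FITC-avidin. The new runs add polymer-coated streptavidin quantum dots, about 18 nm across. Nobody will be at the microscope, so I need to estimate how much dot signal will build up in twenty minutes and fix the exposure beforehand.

The usual approach would be to scale the avidin rate down for the larger probe and choose a long exposure, but that could saturate my images. Size ranks tracers only when they share a route. Avidin passes through junctions, whereas these dots appear to cross cell bodies, which offer far more area. I should plan for an apparent dot permeability about four times that of avidin.

The captured signal after time t is I = I₀Pt/(V/A), where I₀ is the luminal dot intensity in the same segment. For width a and height b, V/A = ab/[2(a+b)]. I will enter four times our avidin P and 1,200 seconds, then choose an exposure that keeps both I and I₀ comfortably below saturation.

That factor rests on one cell type and one dot formulation, so I will watch a pilot channel first. Diffuse signal sparing the nuclei would fit passage through cells, but so would dots lodged in cytoplasm. Removing the cells afterward will show whether the signal is on the substrate.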